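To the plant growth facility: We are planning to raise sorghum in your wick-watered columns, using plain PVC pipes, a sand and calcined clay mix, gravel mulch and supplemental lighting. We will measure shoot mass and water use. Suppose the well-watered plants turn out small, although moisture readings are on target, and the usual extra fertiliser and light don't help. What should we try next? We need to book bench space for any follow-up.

Thank you for asking ahead. Those remedies both assume that the plant lacks something, and leave its container and medium unquestioned. Such fixed parts of a rig can depress growth themselves, and readings that confirm water delivery say nothing about that.

We would suspect the pipe wall and the clay. Soybean grown this way in bare PVC is stunted, with shallow roots. Chemicals from the plastic and altered water flow along the wall are both just guesses, so we cannot say whether sorghum is affected. If it is, you could spend a season adjusting feed, or wrongly write off the variety as weak. Some calcined clays also produce necrotic leaves and premature death while moving water perfectly well.

Open a few control columns and see how deep the roots go. Then book space for replicated pipes with and without open-bottomed polyethylene sleeves, in your present clay and in a second product. Grow them to maturity, recording shoot mass, rooting depth, leaf spotting and survival. Better growth with sleeves would implicate the bare pipe, while damage confined to one clay would implicate that product.

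Better still, run this before your main sowing. Use only a clay that keeps sorghum healthy to the end, and line all pipes by default, even for shoot measurements alone.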